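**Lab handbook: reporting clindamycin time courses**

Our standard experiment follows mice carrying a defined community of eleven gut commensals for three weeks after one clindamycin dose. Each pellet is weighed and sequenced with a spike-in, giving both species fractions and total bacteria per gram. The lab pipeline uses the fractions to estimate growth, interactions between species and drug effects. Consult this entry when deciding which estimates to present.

1. Compute the variance of totals divided by their overall mean, because our log-ratio Lotka-Volterra pipeline assumes constant load.
2. If it approaches or passes 1, omit growth rates, because they may disagree entirely with an absolute fit.
3. Present drug effects first and interactions cautiously. Drug effects withstand load swings best, and interactions moderately well, although load multiplies only the interaction term.
4. Confirm by ridge-fitting fractions and absolute abundances, subtracting the reference species' absolute coefficients and correlating each class. This rule has limited support, and none at much larger variances.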